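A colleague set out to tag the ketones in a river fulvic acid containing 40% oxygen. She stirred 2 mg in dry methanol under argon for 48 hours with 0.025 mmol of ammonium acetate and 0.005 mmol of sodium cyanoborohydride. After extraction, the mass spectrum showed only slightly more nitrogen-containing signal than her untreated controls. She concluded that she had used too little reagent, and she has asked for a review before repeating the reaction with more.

Her reading is sound. Weak labeling of natural organic matter can also come from too much reagent, because the response rises to a peak and then falls. That becomes a concern well above the usual starting dose of 10 equivalents of ammonium and 2 of hydride per sample oxygen.

Her amounts are far below that range. The sample holds 2 × 0.40 / 16 = 0.05 mmol of oxygen, so she used just 0.5 and 0.1 equivalents, one twentieth of the starting dose. There was no large excess to suppress labeling, and adding reagent is the sensible next step.

She should repeat the reaction with 0.5 mmol of ammonium acetate, followed after 30 minutes by 0.1 mmol of cyanoborohydride. The solvent, the 48 hours and the controls can stay as they were. After evaporation, she should redissolve at pH 2 in a fume hood, since hydrogen cyanide can evolve, and extract as before. She can then look for gains of 1.0316 Da per ketone and report the abundance as an approximate lower bound.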